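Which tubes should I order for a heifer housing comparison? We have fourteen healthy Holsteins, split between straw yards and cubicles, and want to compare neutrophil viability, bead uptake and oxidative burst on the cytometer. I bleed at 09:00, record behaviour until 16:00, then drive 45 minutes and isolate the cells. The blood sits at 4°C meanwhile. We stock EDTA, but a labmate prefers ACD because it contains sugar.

Either tube will do, but the blood has to leave long before you do. ACD does not keep these cells alive appreciably better than EDTA, and refrigeration does not halt apoptosis. Many preparations fall below 80% viability by six hours, and the burst weakens too. Yours would wait nearly eight.

Have someone start isolation by noon, three hours after the first draw. Subtracting 45 minutes of driving, 20 for packing and handover and a 20-minute margin leaves 95 minutes for bleeding. Hire a courier, or bleed just before you leave if you can keep the interval from feeding constant. Alternate the housing groups and note each tube's delay.

Measure viability with a granulocyte marker, annexin V and propidium iodide, gating out only debris. Divide double-negative neutrophils by all neutrophils, because dye exclusion alone overlooks early apoptosis.

The evidence for three hours comes from few animals, so run paired tubes immediately and at your longest delay, and count how many individually pass. Trust longer storage only once you have shown that it works.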